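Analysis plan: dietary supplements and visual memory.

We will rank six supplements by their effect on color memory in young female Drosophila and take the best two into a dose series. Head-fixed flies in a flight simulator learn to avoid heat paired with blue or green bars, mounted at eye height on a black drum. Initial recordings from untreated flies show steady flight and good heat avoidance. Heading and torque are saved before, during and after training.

The bars sit at eye height on black, where color memory can be near zero even though flies distinguish the colors and escape the heat. A supplement ranking could therefore be mostly noise, so we will settle the geometry first.

1. We will center four alternating bars, 40° wide and 20° high, at 20° above the eye's equator. For drum radius R, their edges will lie 0.176R and 0.577R above the eye.
2. We will level each head under a scaled eyepiece, with the clamp oriented as in the rig, because upward pitch subtracts from frontal retinal elevation.
3. We will score memory with the heat off as (safe time − punished time)/total time.
4. Since the optimum may vary with strain and rig, we will pilot −20° to +30° in 10° steps in separate untreated flies, apply a Kruskal-Wallis test, and confirm the chosen elevation in fresh flies.

Only when untreated flies show clear memory will we rank supplements by their difference from concurrent controls. The initial recordings will stay out of that ranking.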